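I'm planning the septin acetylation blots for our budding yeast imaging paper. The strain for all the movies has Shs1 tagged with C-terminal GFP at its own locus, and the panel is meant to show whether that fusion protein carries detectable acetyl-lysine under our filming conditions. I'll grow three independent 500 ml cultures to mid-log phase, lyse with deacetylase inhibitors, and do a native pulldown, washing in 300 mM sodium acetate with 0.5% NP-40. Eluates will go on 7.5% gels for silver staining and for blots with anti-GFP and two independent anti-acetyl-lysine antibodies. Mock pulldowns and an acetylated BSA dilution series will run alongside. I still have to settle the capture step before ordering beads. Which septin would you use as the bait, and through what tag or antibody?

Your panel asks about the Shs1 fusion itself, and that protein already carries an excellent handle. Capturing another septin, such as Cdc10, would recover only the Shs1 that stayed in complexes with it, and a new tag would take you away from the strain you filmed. Could the GFP itself change how much Shs1 is acetylated? It could, and if you were making a claim about native Shs1, that would be a reason to leave it untagged and recover it through a partner. But your claim concerns the fusion in your movies, so any effect of the tag is part of what you want to measure. Pulling the same fusion down through another septin would not undo that effect anyway.

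A native pulldown will bring along other septins that may be acetylated, but they are roughly 37 to 60 kDa, against about 90 kDa for the fusion. Your 7.5% gels should separate them, and the anti-GFP blot will locate the right band. The mocks, two antibodies and BSA series already give reasonable support for a statement about what is detectable.

I would use Shs1 as the bait through its existing GFP, captured from the imaging strain on covalently coupled anti-GFP nanobody beads. Go ahead and order them, and report the result as applying to Shs1-GFP.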